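If volunteers report fresh sadness after every sad film clip, a hasty reader assumes that every clip influences their decisions equally. In fact, the influence on choices can shrink sharply from one block of trials to the next, for unknown reasons, while the mood ratings hold up.

A rotating rod can also lose its power. Mutant mice that would fall early on a first attempt can match normal mice after previous sessions, possibly through practice. Equal training does not make the comparison fair, since genotypes can benefit unequally.

The shared pattern is that an effect dwindles although the treatment is still being delivered.

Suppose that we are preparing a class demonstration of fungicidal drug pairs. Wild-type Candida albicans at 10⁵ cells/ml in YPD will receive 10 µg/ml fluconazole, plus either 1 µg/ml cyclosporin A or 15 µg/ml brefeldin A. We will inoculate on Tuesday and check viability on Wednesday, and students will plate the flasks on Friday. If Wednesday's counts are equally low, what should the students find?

| Part | Volunteers | Mice | Yeast |
|---|---|---|---|
| Challenge | Repeated clips | Repeated rides | Days in two drugs |
| At first | Choices shift | Mutants fall | Counts drop |
| Later risk | Choices barely shift | Mutants keep up | Counts recover |

The match warns against promising two sets of empty plates. It cannot identify which flask will recover, or why. That takes knowledge of these drugs, and the limited evidence says to expect proliferation with cyclosporin A by 72 h, but no more than about 10 viable cells/ml with brefeldin A. Students might wrongly blame their technique.

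A tie at 24 h does not predict lasting killing, so build the demonstration around Friday's counts. Take a starting count, and have students plate washed cells on drug-free agar, both as 100 µl undiluted and across a wide dilution series. They should rank the pairs by log₁₀ reduction at 72 h, listing Wednesday's killing separately.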